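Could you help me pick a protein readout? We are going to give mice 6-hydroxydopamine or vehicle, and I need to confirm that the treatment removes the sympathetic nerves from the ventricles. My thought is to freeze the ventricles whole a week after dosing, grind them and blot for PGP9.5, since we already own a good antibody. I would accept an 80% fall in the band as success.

Even complete denervation would fail that test, because roughly three quarters of mouse myocardial PGP9.5 (UCHL1) is made by cardiomyocytes. I would begin with histology instead.

1. Fix a ventricular slice from each mouse before grinding.
2. Co-stain both groups for PGP9.5 and troponin T, with equal exposures and an isotype control, to look for muscle signal.
3. Add tyrosine hydroxylase, and measure fiber area outside myocytes per myocardial area in matched regions.

Label any PGP9.5 blot as total UCHL1, and judge the treatment by the loss of tyrosine hydroxylase-positive fibers.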